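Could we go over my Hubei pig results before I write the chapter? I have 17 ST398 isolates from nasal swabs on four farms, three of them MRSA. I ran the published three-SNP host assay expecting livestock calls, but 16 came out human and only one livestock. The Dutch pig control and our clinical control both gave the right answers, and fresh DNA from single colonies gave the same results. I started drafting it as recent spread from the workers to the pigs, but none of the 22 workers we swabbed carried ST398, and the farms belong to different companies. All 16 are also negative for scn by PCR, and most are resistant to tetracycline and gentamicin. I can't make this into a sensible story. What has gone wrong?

Probably nothing has gone wrong at the bench. Your 16 most likely belong to China's regional animal-adapted CC398 clade, which includes both MSSA and MRSA and types as human. The assay recognises the classic livestock clade of Europe and North America, so "human" only means outside that clade. Your controls cannot test that limitation. The single livestock call is plausible too, as both clades occur in China.

Absent scn, the resistance pattern, negative workers and separate companies all favour established circulation in pigs, so I would drop the claim of recent spread from workers.

1. Sequence all 17 at about 50-fold coverage, or at least two per farm, covering the MRSA and the livestock call.
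2. Build a recombination-filtered tree with the Price 2012 collection and Chinese pig and human genomes, including MSSA, which make up most of the regional clade. Clustering with Chinese animal isolates outside the classic clade, without a complete immune evasion cluster, would support my reading. Scattering among human isolates would revive spillover, while placement inside the classic livestock clade would mean checking the SNP and primer sites.
3. Meanwhile, run PCR for tet(M), tet(L), tet(K), aac(6')-aph(2'') and erm(B). I expect tet(L) rather than tet(M), with aac(6')-aph(2'') explaining the gentamicin resistance, though no single gene establishes the clade. Ask whether the farms share breeding stock, which could explain near-identical isolates.

If sequencing is impossible, write that the isolates were "ST398 with human-type canonical SNPs but livestock-associated features, consistent with the regional livestock clade, with placement unconfirmed", and present the assay's limits as a discussion point.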